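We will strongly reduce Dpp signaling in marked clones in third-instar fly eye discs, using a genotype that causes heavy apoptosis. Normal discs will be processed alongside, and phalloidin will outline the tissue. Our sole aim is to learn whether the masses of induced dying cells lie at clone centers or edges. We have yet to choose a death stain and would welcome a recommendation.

Review: Pairing provoked and normal tissue raises a question of sensitivity, since seeing a large response doesn't guarantee seeing a small one. Anti-cleaved Caspase-3 can leave normal discs misleadingly blank, and anyone measuring baseline death should check anti-cleaved Dcp-1 in their own controls, as labs get mixed results with it.

That difficulty arises only when a conclusion rests on the faint baseline. Yours rests on the position of strongly induced death, which Caspase-3 staining shows well. Use the ordinary anti-cleaved Caspase-3 stain, collect confocal stacks at constant settings, and measure how far the labeled cells lie from each clone's border.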